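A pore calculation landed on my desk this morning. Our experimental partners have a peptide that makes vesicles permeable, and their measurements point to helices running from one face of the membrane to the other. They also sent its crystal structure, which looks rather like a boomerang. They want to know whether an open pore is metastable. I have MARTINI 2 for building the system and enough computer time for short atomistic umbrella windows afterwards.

My first instinct, like most people's, is to take the secondary structure from the crystal. But that elbow would become a hinge, allowing peptides to get stuck doubled over. Backmapping would preserve them, potentially adding tens of kJ/mol and hiding metastability behind an apparently converged curve.

Given our partners' measurements, I will instead specify helix from end to end. Since this has not worked uniformly across labs, I will count doubled and spanning peptides before and after conversion and, budget permitting, compare a hinged build. The lower answer will not automatically win.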